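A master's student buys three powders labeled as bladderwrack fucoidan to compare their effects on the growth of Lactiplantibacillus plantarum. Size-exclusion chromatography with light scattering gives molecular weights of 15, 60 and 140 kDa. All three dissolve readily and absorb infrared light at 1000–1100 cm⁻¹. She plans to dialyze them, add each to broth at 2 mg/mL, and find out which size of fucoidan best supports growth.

**Question 1. Do her measurements show that she has three sizes of fucoidan?**

They do not. A product can yield a convincing molecular weight while containing no detectable fucoidan, and the bands she saw also occur in mannitol and glucose-based materials. Mannitol or glucose could feed her bacteria, so an apparent size effect might reflect different ingredients. Dialysis can remove small molecules, but it cannot supply missing fucoidan. She must first establish that each lot contains fucose and sulfate.

**Question 2. How should she examine the undialyzed powders?**

She should start by rereading the spectra. An absent sulfate band at 1210–1260 cm⁻¹ is a strong warning, while absorption near 1620 cm⁻¹ suggests uronic acids.

Next, she should heat 10 mg of each powder in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter it. She should quantify the sugars by anion-exchange chromatography with pulsed amperometric detection, using fucose, glucose, mannitol and uronic acid standards. Fucose should be a major component, whereas mannuronic and guluronic acids indicate alginate. An unhydrolyzed portion will expose free sugars. Amounts belong in milligrams per gram of powder, because fucose could dominate the detected sugars yet contribute little mass.

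Lastly, she should measure carbon and sulfur by combustion, turning to plasma emission spectrometry for trace sulfur. The expression 2.25 × (%S/%C) estimates sulfates per sugar, provided residues have six carbons and all sulfur is bound sulfate.

**Question 3. When can the growth comparison begin?**

It can begin when the three methods agree, ideally with a verified fucoidan tested alongside. Outsourced tests or independent data for these exact lots would also serve. She should replace any powder lacking fucose or sulfate and call one dominated by other components a mixture. Pending results, each is "sold as fucoidan, identity unverified," reported by lot and mass concentration without molarity. Passing makes the sizes interpretable, although it does not promise any effect on growth.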